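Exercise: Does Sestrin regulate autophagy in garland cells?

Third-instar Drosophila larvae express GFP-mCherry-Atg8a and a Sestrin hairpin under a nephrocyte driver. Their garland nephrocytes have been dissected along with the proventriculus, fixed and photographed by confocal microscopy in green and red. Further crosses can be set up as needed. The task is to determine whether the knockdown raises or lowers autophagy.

The cells are garland nephrocytes, and that changes how the reporter must be read. They are highly degradative and seem to digest it too rapidly to display the large puncta familiar from fat body. Their mCherry signal is also uneven, which undermines red-only area and red/green ratios. Since blocked cells accumulate reporter, thresholded puncta may rank genotypes backwards. Measure whole-cell GFP, and interpret a decrease as more autophagy.

1. Equalize reporter production by using the same driver, temperature and number of UAS transgenes throughout.
2. Raise a neutral hairpin control, a Tor RNAi induction control and an Atg5 RNAi blockade control alongside the Sestrin cross. Tsc1 RNAi can supply a second, indirect block.
3. Adjust the microscope until the faintest controls exceed background and the brightest remain unsaturated. Lock those settings.
4. Draw around each cell in a consistent plane. Record mean GFP and subtract background, without segmenting spots.
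5. Average within each larva under one rule, such as taking the three brightest representative cells.
6. Calculate relative GFP = animal mean / mean of neutral control animals. Values below one suggest enhanced autophagy, while values above one suggest a reduction.
7. Compare genotypes using animals as replicates. Begin with five to ten each, and adjust according to the effect sizes in your controls.

The supporting evidence is thin, especially for the Atg5 response, and findings elsewhere are mixed. Interpret Sestrin only after confirming that Tor knockdown lowers the signal and the blocks raise it.

The index is relative and also responds to cell size and protein synthesis, both of which mTOR regulates. Check plain GFP under the same driver, and test whether Atg5 co-knockdown reverses any dimming. Confirm an important result by electron microscopy, using Nile Red staining to help exclude lipid droplets, which are also electron-dense. Enlarged Rab7-positive vesicles offer only nonspecific support.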